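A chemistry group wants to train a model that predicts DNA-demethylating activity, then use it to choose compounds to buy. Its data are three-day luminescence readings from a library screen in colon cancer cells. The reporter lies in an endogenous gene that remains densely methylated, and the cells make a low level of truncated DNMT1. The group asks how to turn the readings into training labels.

The natural first move is to label everything above tenfold induction as demethylating. Following the signal back to its source shows why that would misdirect the purchases.

Light reports transcription, which is restrained by both methylation and histone-modifying repressors. DNMT1 maintains the former and helps recruit the latter. Scarce, truncated DNMT1 probably recruits poorly, so EZH2, EED or class I HDAC inhibition alone can cross that cutoff with methylation untouched. Bright wells thus contain at least two classes of compound, and the model would learn to buy both.

The label therefore needs two measurements. Define F as treated signal divided by vehicle signal, and D as vehicle methylation minus treated methylation, from promoter bisulfite sequencing. Use F to select candidates, but assign a positive label only when D exceeds replicate noise. High F with D near zero is a negative for demethylation. Leave unsequenced hits unlabelled. A UHRF1-hypomorphic counterscreen can help prioritize sequencing.

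This behaviour is documented for just one allele and background, so first run tazemetostat and mocetinostat in the screening line and its parent.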